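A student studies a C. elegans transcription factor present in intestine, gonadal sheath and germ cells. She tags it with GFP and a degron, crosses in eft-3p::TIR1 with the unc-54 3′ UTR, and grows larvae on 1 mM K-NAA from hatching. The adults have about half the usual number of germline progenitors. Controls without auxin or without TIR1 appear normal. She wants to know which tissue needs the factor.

How can such a decrease arise? It can follow somatic loss, germline loss or both, because this driver can also deplete germ cell protein.

What should she measure first? Since findings vary across labs, she should check GFP in marked germ cells under her exact treatment, subtracting untagged background and dividing by the similarly corrected signal from tagged worms without TIR1.

What would establish somatic action? She should compare sun-1p (germline) depletion with ges-1p (intestine) and lim-7p (sheath) depletion. Somatic depletion must reduce progenitors while measurably sparing germline protein. No effect from verified germline depletion would strengthen that conclusion.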